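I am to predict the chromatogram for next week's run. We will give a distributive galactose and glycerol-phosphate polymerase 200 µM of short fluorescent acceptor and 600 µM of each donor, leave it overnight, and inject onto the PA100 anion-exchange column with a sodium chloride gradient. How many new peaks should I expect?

The donors allow three repeats on average, each combining a neutral and a charged piece, and I have just one axis to read. If two changes counteract each other, different molecules look identical. Intact DNA does this when folding speeds it through a gel alongside shorter, cleaved strands.

My products could similarly shelter under the acceptor, and I would underestimate conversion. I should expect few distinct new peaks, perhaps none.

It is known that galactose pulls short chains earlier on this column and glycerol-phosphate pushes them later, nearly cancelling even over five repeats. Waiting overnight won't overcome limited donor. I'll run a 25% polyacrylamide gel beside unreacted acceptor, image the tag, and then stain with Alcian blue and silver. The column can wait for single transfers or longer chains.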